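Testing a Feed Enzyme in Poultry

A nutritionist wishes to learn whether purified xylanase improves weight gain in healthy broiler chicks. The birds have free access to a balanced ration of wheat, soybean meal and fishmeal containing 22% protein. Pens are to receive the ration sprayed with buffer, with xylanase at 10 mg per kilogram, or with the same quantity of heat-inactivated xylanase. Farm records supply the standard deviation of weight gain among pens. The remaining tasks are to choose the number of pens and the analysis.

An enzyme is itself a protein, and this matters in animals that can extract very little protein from their food. In such animals even an inactivated preparation may improve survival, so the design needs an unrelated protein control and enough replication to resolve a partial rescue.

These chicks, however, digest normally, and each kilogram of feed supplies 220 g of largely digestible protein. Another 10 mg is nutritionally trivial. The conventional three treatments are sufficient, and the inactivated preparation can be expected to perform like buffer.

Choose the smallest worthwhile difference in gain, δ, and take the standard deviation among pens, σ, from the records. For 80% power at a two-sided significance level of 5%, each treatment requires approximately 15.7σ²/δ² pens. A difference of one standard deviation therefore calls for about 16 pens, or 17 after allowing for the small sample.

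Allocate pens at random, and verify that activity is present in the supplemented feed and absent from the heated preparation. Compare pen means by analysis of variance, attributing an advantage of active over inactivated xylanase to catalysis.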